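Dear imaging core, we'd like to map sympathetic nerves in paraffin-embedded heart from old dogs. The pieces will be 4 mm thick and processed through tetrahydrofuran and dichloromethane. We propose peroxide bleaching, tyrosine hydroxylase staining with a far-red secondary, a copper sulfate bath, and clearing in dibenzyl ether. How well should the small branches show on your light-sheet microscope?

Opacity is the usual concern with dense muscle, but your thickness and solvents are within the range that clears a variety of human tissues. What catches our attention is that a step for suppressing fluorescence comes after you have added the fluorescence you need. A treatment given to the whole specimen cannot be assumed to spare the label.

Copper given after staining can reduce antibody signal in cleared human blocks, probably by affecting the fluorophores. Canine heart may behave similarly, and far-red dyes aren't known to be exempt. Small branches could disappear, making normal muscle look poorly innervated.

Please schedule the copper before any antibody. Wash out the peroxide, then incubate for three hours in darkness in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5. Give two one-hour PBS washes and an overnight wash before staining. We wouldn't expect the effect to wear off before imaging.

Because reports from other labs are mixed and your species is different, send us pretreated and untreated pieces first, with no-primary controls. We'll check at identical settings that pigment dims and nerve signal above background holds, both superficially and deep inside.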